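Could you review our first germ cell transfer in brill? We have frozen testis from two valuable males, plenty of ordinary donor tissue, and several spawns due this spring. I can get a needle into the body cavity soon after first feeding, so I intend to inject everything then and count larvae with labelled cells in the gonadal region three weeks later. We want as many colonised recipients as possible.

Brill are flatfish, and your injection date falls well before their metamorphosis. That matters because in Senegalese sole the youngest injectable larvae make poor hosts, despite their immature immunity. Sole should be injected as metamorphosis starts, at about 5.2 mm and 10 days after hatching at 22 °C. Around one in four is then colonised, and going earlier or later loses over half that yield. The evidence is slim even for sole, so find the best stage in brill before spending your valuable tissue.

1. Divide each of several spawns into groups for injection before metamorphosis, at its onset, near its end and afterwards. Examine them daily, recording length, temperature and eye position. Do not borrow the sole's age or size, since brill develop on their own schedule.
2. Prepare cells from the ordinary donors. As a starting recipe, freeze testis fragments in L-15 with 1.5 M DMSO, 0.5% BSA and 5.5 mM glucose. Thaw, dissociate, check membrane integrity and label with PKH26.
3. Try the sole settings on a few larvae to see whether brill tolerate them. These are one minute in 75 mg/L MS-222 in seawater, followed by about 13 nL intraperitoneally through a ground needle with a 40–60 µm opening.
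4. Inject each group when it reaches its stage. Rear replicate batches at a temperature suited to brill, with uninjected siblings to reveal natural losses and autofluorescence.
5. Three weeks after each injection, divide the larvae with labelled cells in the gonadal region by the larvae examined. Record survival separately.
6. Choose the stage that performs consistently across spawns. For the main run, divide the positives you want by the product of that stage's survival and incorporation, then add spares.

Only then should you thaw the two valuable samples. Whether the hosts make donor gametes will need testing at maturity.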